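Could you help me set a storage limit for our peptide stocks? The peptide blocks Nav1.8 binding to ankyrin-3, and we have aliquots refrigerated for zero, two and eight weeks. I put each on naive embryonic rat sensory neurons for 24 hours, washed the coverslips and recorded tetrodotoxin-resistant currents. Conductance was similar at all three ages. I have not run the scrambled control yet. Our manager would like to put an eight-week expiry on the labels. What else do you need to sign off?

Please hold the labels. Your neurons were resting, and even fully active peptide is not expected to lower their conductance. Fresh and degraded stocks would look the same. The effect emerges with sensitization, probably because ankyrin protects the additional surface channels from removal.

Repeat with every storage age and scramble in each culture. Following the 24-hour treatment, expose each coverslip to 250 µM 8-Br-cAMP at 37°C for 30 minutes and record at once, within a short, fixed window. Include some unstimulated coverslips. Calculate conductance as peak current density divided by (Vtest − Vrev).

Two things must hold before you assess storage. Stimulation must increase conductance in scrambled controls, and fresh peptide must reduce it against stimulated scramble. A reduction of roughly a third is plausible, but the evidence is thin, so use your own fresh stock as the benchmark.

Decide beforehand how much activity you can afford to lose. Approve eight weeks only if the culture-adjusted confidence interval for aged versus fresh stock excludes that loss. This will take more cells than simply detecting activity.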